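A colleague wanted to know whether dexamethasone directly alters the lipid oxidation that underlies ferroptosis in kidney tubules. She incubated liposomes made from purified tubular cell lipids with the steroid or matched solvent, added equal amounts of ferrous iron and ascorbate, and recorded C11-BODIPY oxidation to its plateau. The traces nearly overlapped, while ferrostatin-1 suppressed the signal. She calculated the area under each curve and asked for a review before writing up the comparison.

Her summary is appropriate. Curve areas become misleading when an effect changes direction, as dexamethasone's can in living tubular cells exposed to erastin. There, glutathione depletion favors early death, while receptor-dependent ferritin induction and a smaller labile iron pool appear to provide later protection.

This assay uses liposomes of purified lipid. They have no receptor, cannot make ferritin and have no glutathione metabolism, and she set the iron supply herself. The competing cellular responses cannot occur, so there is no reason to add ferritin measurements or split the analysis into early and late phases.

She should finish as planned. After subtracting the matching blanks, she should integrate all traces over the same interval, average technical wells and calculate the steroid-minus-solvent difference for each independent liposome preparation. The mean difference and its confidence interval will show how large an effect remains compatible with the data. The ferrostatin-1 control shows that the assay can detect inhibition. Her conclusion should be stated for direct lipid oxidation at the steroid concentration tested.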